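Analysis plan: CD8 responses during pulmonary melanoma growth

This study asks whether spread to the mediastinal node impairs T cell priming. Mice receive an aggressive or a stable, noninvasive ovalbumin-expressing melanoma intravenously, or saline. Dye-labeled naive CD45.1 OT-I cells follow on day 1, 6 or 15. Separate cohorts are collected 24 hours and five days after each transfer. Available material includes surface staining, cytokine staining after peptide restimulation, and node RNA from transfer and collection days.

The primary contrast will be day 6 versus day 1 within each line, restricted to tumor-free nodes. Day 1 serves only as a positive control, because material from the inoculum probably inflates effector development. Contrasting it solely with day 15 would mix the effect of invasion with that of elapsed time.

Nodes will count as tumor-free when the housekeeping-normalized tumor transcript lies below a threshold derived from saline mice, both at collection and in companion animals at transfer. Spiked standards will define the detection limit.

Recognition will be scored as donor CD69 at 24 hours, and function as donor IFNγ at five days. We predict retained recognition and division with reduced function. That pattern will be classified as incomplete differentiation, provided IL-4, IL-5, IL-9, IL-10 and IL-17 remain low. Ignorance will require baseline CD69.

A defect in negative nodes will show that invasion is dispensable. A defect with the stable line will show the same for progressive growth. Because published findings disagree, both predictions will be tested here, and neither will establish a mechanism.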